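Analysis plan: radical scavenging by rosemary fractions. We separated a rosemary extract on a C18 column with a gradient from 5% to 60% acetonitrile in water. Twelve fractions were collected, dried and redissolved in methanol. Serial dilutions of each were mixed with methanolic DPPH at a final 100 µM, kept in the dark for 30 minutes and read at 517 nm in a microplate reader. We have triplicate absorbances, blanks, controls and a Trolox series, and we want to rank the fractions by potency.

The DPPH concentration needs special attention when the reaction mixture is itself injected onto a reversed-phase column with a water-rich starting eluent. Such a separation reduces some of the radical, so millimolar concentrations may be needed to measure what remains. Here, the chromatography was finished before any DPPH was added, and the radical was measured in the wells. The usual 100 µM is appropriate, and we will analyse the readings as they stand.

1. We will confirm that the controls containing only DPPH and solvent fall within the reader's linear range and agree across each plate.

2. We will subtract the methanol blank from the controls. From each sample well, we will subtract a blank containing the same dilution of that fraction without DPPH, because plant pigments can absorb at 517 nm and mask scavenging.

3. Using the corrected values, we will calculate percent inhibition as 100 × (control absorbance − sample absorbance)/control absorbance. Each sample will be compared with controls from its own plate.

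4. We will plot inhibition against the logarithm of the final concentration, expressed as micrograms of dried fraction per millilitre, and fit a dose–response curve. The concentration giving 50% inhibition is the IC50.

5. If a fraction never reaches 50%, we will report its IC50 as greater than the highest concentration tested. If every dilution exceeds 50%, we will dilute further and repeat the measurement.

6. We will fit the Trolox series in the same way to confirm that the reagent responds to a known antioxidant and to provide a reference for potency.

7. We will rank the fractions from lowest to highest IC50 and give the uncertainty of each estimate. The report will state the DPPH concentration, solvent and incubation time, since IC50 depends on all three, and will note that triplicate wells reflect only technical variation.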